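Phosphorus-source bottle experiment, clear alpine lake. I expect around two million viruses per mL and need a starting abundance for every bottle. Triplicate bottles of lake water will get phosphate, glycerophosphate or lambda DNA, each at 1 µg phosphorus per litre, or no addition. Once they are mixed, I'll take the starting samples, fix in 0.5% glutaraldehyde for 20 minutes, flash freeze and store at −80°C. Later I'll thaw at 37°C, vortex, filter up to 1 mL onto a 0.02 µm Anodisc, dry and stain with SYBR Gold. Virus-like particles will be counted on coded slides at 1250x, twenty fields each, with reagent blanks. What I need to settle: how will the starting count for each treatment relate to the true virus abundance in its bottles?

I'm counting anything that stays on the filter and forms a small SYBR Gold dot, so I need to ask whether any addition does that. Phosphate and glycerophosphate neither bind the dye nor should precipitate at these levels. Lambda DNA, however, is a whole viral genome, and the dye needs no capsid.

DNA is roughly 10% phosphorus, so 1 µg phosphorus per litre means about 10 ng DNA per mL. A 48.5 kb lambda genome weighs about 5 × 10⁻¹⁷ g, giving roughly 2 × 10⁸ molecules per mL, a hundred times the expected virus abundance. If just 1% registered, my count would double.

Would handling remove them? Sampling immediately leaves lake nucleases little time. Glutaraldehyde, freezing and thawing won't destroy the DNA, and vortexing would at most leave large, stainable fragments. Each coil is around a micrometre across, so I expect substantial retention on 0.02 µm pores. Once dried, many will look like viruses. Coded slides cannot separate them, and reagent blanks lacking the amendment will look clean.

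I also expect some virus loss from fixation, tube walls and freezing, but with brief fixation and flash freezing it should be modest and similar across treatments.

So the unamended, phosphate and glycerophosphate counts should approximate the true two million per mL, perhaps slightly low. The lambda counts will be grossly inflated, plausibly by tens of times and up to roughly a hundredfold, or too crowded to count. Later DNA consumption could then masquerade as viral decay. I would take each bottle's starting sample before amendment and run lambda in virus-free lake water as a blank. For later counts, I would treat all samples with DNase before fixation, checking that this clears the lambda blank while preserving native counts.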